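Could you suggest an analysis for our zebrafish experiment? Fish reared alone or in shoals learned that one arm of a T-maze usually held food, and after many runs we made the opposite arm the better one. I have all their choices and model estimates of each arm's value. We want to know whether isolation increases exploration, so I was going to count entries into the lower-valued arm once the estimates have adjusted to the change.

Habits can outlast value relearning by dozens of runs. Once your estimates adjust, the lower-valued arm is usually the old favourite, so stronger habit alone would inflate your count.

Find each fish's original preference. Compare the groups' lower-value choice rates on the plateau before reversal, where habit and value agree, and then after reversal, separately for each arm. Increased randomness should raise scores in both phases. Extra entries confined to the old favourite afterwards suggest habit or slow relearning. This check is unvalidated, so try it on simulated habit-only and randomness-only groups before claiming exploration.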